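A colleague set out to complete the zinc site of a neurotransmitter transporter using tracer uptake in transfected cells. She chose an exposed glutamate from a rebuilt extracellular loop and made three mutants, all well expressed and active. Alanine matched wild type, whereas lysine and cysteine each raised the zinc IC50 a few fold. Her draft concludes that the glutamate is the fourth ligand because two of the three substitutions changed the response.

These mutants should not get equal votes. Lysine and cysteine introduce new chemistry and can shift inhibition from positions outside the coordination shell. The unchanged alanine curve is the most informative result, and it casts doubt on the rebuilt loop.

The draft should say, "This side chain is dispensable for inhibition, and its predicted contact is uncertain." She should then test the other accessible carboxylates and histidines. Because published experience is inconsistent and some sites survive ligand loss, she should also check each candidate against zinc-bound structures before naming one.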